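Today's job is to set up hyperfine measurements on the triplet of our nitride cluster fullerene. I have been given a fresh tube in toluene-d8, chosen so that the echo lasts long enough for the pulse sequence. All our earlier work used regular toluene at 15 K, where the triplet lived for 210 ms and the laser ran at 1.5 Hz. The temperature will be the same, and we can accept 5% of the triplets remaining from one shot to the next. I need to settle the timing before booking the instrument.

My instinct is to copy 1.5 Hz, since the molecule is unchanged and contains no hydrogen. But 210 ms describes the molecule together with its glass. The intrinsic and matrix decay rates add up to only 4.8 s⁻¹. If swapping the solvent takes away 1 s⁻¹ or a little more, the triplet will last about a third longer. Solvent C–H vibrations may be the energy sink, although that explanation is unproven.

So I will pencil in 1.3 to 1.4 times the old value, roughly 270 to 295 ms. At the upper end, 1.5 Hz leaves about 10% of the triplets, where I would have expected 4%. Putting my tolerance of r = 0.05 into f ≤ 1/[τ ln(1/r)] gives about 1.1 Hz. I will book enough hours for 1 Hz.

The evidence for that multiplier is slim, so the most important thing is to get a lifetime from the new tube. I will start at 0.4 Hz and step the delay between flash and echo out to 2 s, comfortably beyond five expected lifetimes. The beginning of the curve will reflect spin polarization relaxing, and I must fit that separately. What I want is the slow fall of the absorptive signal once the sublevels have thermalized. I can call that τ as long as spin–lattice relaxation is far quicker.

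Then I will put the measured τ back into the formula, run at the resulting rate, and repeat at half of it. If either the echo per shot or the fitted lifetime moves, I need to go slower still.

My notebook entry will say toluene-d8 and 15 K beside the number, and any phosphorescence check should use those conditions too. Before crediting a difference to deuterium, I would need tubes in both solvents, degassed and frozen alike, to calculate Δk = 1/τ_H − 1/τ_D. Otherwise oxygen or glass quality might be responsible.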